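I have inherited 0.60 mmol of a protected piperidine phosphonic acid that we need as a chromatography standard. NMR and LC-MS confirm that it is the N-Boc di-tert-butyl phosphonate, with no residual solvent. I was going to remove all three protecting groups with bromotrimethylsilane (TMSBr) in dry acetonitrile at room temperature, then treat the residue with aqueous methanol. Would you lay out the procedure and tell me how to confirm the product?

The spectra from a one-pot deprotection reflect both the groups removed and what their fragments do afterwards. TMSBr converts phosphonate esters into silyl esters while Boc loss exposes the amine. With a diethyl ester, the fragment is ethyl bromide, which can alkylate that amine even at room temperature without added base. Such substrates are the reason for including 3-mercaptopropyl silica and triethylamine.

Your esters are tert-butyl, so no ethyl bromide can form. They leave as tert-butyl bromide or isobutene, neither of which will appreciably alkylate a piperidine under these conditions. Your plan is appropriate as written, and the additives would only give you solids and salts to remove.

1. Dry the substrate under vacuum and dissolve it in about 6 mL of dry acetonitrile under nitrogen. Work in a fume hood and vent through a bubbler, because deprotection releases gas.
2. Cool the solution in ice and slowly add 4.8 mmol of TMSBr, about 0.63 mL. Remove the bath and continue stirring.
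3. Quench small samples into aqueous methanol and examine them by LC-MS. Continue until both esters and the Boc group have gone, adding further TMSBr if the reaction stalls.
4. Evaporate the solvent and excess reagent through a suitable trap.
5. Stir the residue in aqueous methanol for one hour to release the phosphonic acid from its silyl esters, then concentrate and dry it.
6. Expect a hydrobromide salt. Use ion exchange if you need the zwitterion or another salt, and establish which form you have before weighing out standards.

Confirm the expected molecular ion, a single phosphorus resonance and the absence of tert-butyl singlets near 1.4 to 1.5 ppm. Ions 56 or 100 mass units above the target suggest a remaining tert-butyl ester or Boc group respectively. In either case, dry the material thoroughly and repeat the treatment.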